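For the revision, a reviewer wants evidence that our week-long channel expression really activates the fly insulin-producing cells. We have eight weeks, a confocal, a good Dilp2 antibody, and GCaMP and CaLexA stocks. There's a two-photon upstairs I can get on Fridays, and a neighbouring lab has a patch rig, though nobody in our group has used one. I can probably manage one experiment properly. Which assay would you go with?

I'd go with CaLexA on your confocal, unless your neighbour will do the patching for you. It integrates calcium over many hours in the intact fly, which suits a question about sustained activation, and you can fix samples and image whenever you like. First check whether your channel is GFP-tagged, as the common NaChBac lines are, because that would contaminate the readout. If so, use an untagged channel or a red LexAop reporter, provided you can assemble the genotype in two generations.

Set crosses now, allowing about four weeks for two generations at 25°C, one for expression and the rest for imaging and a repeat. If you rear at 18°C for GAL80ts, development takes nearly twice as long, so you can realistically afford only one generation.

Compare channel flies with controls carrying a neutral UAS transgene, using the paper's induction schedule and matching sex, age and dissection time. Aim for 12 to 15 brains per group from three crosses. These cells are already active in fed flies, so include both fed and 24-hour-starved groups. Starvation should lower the control signal, validating the assay and leaving room to see an increase. Day seven is the essential time point, but add day two if you can, since lingering GFP could reflect activity that has since faded.

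Co-stain for Dilp2 to outline the cells, image at identical unsaturated settings, and analyse blind with one mean value per brain. Lower somatic Dilp2 would support increased release, but wouldn't stand alone because it also depends on synthesis.

If the genetics won't fit, use Friday two-photon sessions to compare spontaneous GCaMP activity across all the cell bodies, including silent ones, again with an untagged channel. That also gives timing information, though steadily raised calcium is easy to miss.

Patching is the most direct test, but eight weeks is too short to learn it. Do ask your neighbour, especially if the channel is NaChBac, which can suppress spiking in Kenyon cells while axonal calcium looks normal. That may not apply to your cells, and counting spikes against injected current on day seven, in about ten cells per group, would settle it. With a positive CaLexA result alone, tell the reviewer you have shown increased calcium signalling over the expression period, without claiming increased firing.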